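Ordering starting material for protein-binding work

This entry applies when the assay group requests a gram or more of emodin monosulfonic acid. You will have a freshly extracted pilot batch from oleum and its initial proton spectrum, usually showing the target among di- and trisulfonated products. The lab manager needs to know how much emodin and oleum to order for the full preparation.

1. Do not budget from the initial spectrum. Extra sulfonic acid groups leave emodin after removal from oleum, so that ratio would make you overorder.

2. Stir the complete pilot crude in acetonitrile/hexane for about three hours at room temperature. This matters most, because even the disulfonated isomers convert, leaving essentially one monosulfonic acid. Omit base washes and thorough drying beforehand, as residual acid and moisture may be needed.

3. Check NMR spectra at hours one and three against an internal standard. Cover both layers and any solid to exclude partitioning, and look for free emodin, which indicates lost product.

4. Once polysulfonated material is absent, purify on silica with 10:1 ethyl acetate/ethanol and weigh the product. Roughly three quarters of theory is a fair expectation, but supporting evidence is limited, so use your own yield.

5. Divide the millimoles requested by that fractional yield to obtain the emodin requirement. Allow 270 mg of emodin and 8 mL of oleum per millimole. Monitor the full batch too, since its residual acid and water may differ.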